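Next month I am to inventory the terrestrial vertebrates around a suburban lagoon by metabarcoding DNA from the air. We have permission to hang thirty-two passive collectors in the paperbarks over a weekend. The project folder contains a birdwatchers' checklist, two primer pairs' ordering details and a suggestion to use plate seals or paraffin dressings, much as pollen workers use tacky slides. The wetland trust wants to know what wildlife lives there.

Borrowing from pollen work overlooks what happens in the tube. With seals I would expect multiple off-target bands, with little hope of fixing them by swapping primers or kits. With paraffin I would expect a list about half as long as it could be.

I am going to hang plain sterile cotton gauze, dry, and extract it using DNeasy Blood & Tissue, since cotton's benefit relies heavily on that kit. The supporting evidence is sparse, so a few same-sized paraffin squares hung alongside, with kits randomized, will provide a rough check.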